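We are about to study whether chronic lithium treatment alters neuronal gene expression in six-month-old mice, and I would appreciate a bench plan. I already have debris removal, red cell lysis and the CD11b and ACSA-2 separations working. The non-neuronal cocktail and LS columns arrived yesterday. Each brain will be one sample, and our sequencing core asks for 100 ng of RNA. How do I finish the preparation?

Spend a spare brain on a pilot. The cocktail can achieve at least 90% purity, but outcomes are mixed between groups, and escaped endothelial cells or oligodendrocytes could masquerade as a lithium response.

1. Spin the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C. Resuspend in 80 µL of ice-cold DPBS containing calcium, magnesium and 0.5% BSA.
2. Incubate with 20 µL of cocktail for 5 minutes, then add 20 µL of anti-biotin beads for 12 minutes, both at 2–8°C.
3. Make up to 500 µL, load a rinsed LS column in the magnet, and keep the flow-through plus two 1 mL washes.
4. Compare Pecam1, Cldn5 and Olig2 with Map2 and Tubb3 by RT-qPCR.

Should endothelial markers persist, include 10 µL of CD31 MicroBeads with the anti-biotin beads. Should Olig2 persist, try an anti-O4 separation before the cocktail. Both are starting points, so confirm that they help.

Do not promise the core 100 ng until you have measured it. You might recover twenty-odd thousand cells or many times that. If RNA is scarce, request 3′-end libraries with unique molecular identifiers for every mouse.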